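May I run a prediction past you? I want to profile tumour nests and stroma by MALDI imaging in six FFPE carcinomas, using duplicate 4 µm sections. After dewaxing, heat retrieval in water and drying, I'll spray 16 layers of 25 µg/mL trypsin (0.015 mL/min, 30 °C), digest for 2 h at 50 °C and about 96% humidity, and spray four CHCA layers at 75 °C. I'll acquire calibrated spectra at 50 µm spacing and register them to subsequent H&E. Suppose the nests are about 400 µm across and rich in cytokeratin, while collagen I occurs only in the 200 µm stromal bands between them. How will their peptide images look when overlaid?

At 50 µm spacing, each nest spans about eight pixels and each stromal band about four. The pattern is adequately sampled, and peptides would need to move roughly 100 µm from each side to fill in a band.

Spreading during spraying or digestion is the main risk. Assuming a nozzle speed of roughly 750 mm/min and 2 mm track spacing, 15 µL/min deposits about 10 nL/mm² per layer. That is at most a 10 µm film, which should dry between passes, and the heated matrix spray also dries quickly. In free water, peptides could diffuse a millimetre or more in two hours, but 96% humidity hydrates the section without normally creating a continuous liquid layer. Movement should then be on the order of tens of micrometres. Condensation would require the slide to be about 1 °C cooler than the chamber air, which prewarming and even heating prevent.

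Insufficient digestion could leave one compartment dark. The same spray assumptions give roughly 4 ng of trypsin per mm², against roughly 400 to 800 ng of tissue protein, a workable ratio of 1:100 to 1:200. Trypsin loses activity at 50 °C, but partial digestion suffices for such abundant proteins. Although native collagen resists trypsin, heat retrieval unfolds enough of it to yield strong peptide signals despite the remaining crosslinks.

The overlay should show complementary patterns, with cytokeratin-rich islands about eight pixels across separated by a collagen I network about four pixels wide, matching the H&E. A mixed border of roughly one pixel, occasionally two, will arise from pixels straddling boundaries and slight peptide movement. Nest centres should be essentially free of collagen signal, and the middles of the stromal bands should be clearly dominated by it.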